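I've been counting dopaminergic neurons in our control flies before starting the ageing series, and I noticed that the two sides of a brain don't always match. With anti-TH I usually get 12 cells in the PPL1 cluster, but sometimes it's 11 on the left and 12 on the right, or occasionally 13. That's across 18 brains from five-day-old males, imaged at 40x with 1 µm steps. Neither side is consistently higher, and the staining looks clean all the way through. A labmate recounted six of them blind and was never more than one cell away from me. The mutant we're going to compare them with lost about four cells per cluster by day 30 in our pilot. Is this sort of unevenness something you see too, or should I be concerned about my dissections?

That unevenness is normal, and nothing here suggests a dissection problem. PPL1 has about 12 neurons, and a difference of one reflects real variation plus the odd ambiguous cell. Your blind recount agrees well, and a loss of four should stand out clearly.

Go ahead with the ageing series, and keep these habits:

1. Average the two sides and treat each brain as one sample, aiming for 10 to 15 per genotype and age.
2. Stain mutants alongside age-matched controls, and count blind through the stack, since projections hide overlapping cells.
3. Fix your cluster boundaries and criteria for a faint cell beforehand.

If you want to claim that the mutant's neurons die, confirm it with an independent marker such as TH-GAL4 driving nuclear GFP, because surviving cells can lose TH staining.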